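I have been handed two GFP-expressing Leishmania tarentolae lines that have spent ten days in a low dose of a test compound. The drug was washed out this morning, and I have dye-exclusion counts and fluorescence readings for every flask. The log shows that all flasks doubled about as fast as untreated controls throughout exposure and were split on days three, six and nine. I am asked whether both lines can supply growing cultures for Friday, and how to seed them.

The main job is to seed from the absolute viable count. For each flask, I will calculate inoculum volume = target density × final volume / measured viable density. To start 10 mL at one million cells per mL from a stock at twenty million, for example, I would use 0.5 mL of stock and 9.5 mL of medium.

Is the dye count good enough for that? It can mislead when a drug leaves cells quiescent, because they may retain their membranes and GFP without being able to divide again. Lines can then stain in one order and recover in the opposite order, and I would have to measure the fraction of washed cultures that regrow.

These cultures, however, kept doubling at the normal rate through three splits in the drug. They never arrested, and their ability to divide is already on record. A recovery pilot lasting weeks would add nothing to this decision. I will seed both lines as usual, check motility and density tomorrow, and plan on having them ready for Friday.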